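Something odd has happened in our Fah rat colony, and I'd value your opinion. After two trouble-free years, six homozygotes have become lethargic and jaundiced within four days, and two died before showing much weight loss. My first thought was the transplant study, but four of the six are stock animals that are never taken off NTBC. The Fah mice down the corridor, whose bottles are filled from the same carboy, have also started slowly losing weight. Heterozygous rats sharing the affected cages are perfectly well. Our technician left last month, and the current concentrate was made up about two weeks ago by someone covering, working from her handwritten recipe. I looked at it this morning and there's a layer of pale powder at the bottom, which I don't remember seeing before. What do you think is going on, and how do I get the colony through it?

That powder is almost certainly undissolved NTBC, leaving your colony in accidental withdrawal. It dissolves poorly without alkali, so a bicarbonate or pH step was probably missed. Healthy heterozygotes fit this, and rats can fail abruptly while mice decline slowly.

1. Make fresh concentrate today at 1 mg/ml in 0.5% sodium bicarbonate, warming and stirring until completely clear. Have someone check the weighing and dilution to your usual strength, then replace the carboy and every bottle, including the mice's. If powder is unavailable or suspect, use pharmacy nitisinone.
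2. Dose all homozygous rats and any declining mice with 1 to 2 mg/kg orally now, continuing daily until they drink normally.
3. Get your vet in today for fluids, glucose, warmth and wet food, and euthanise moribund animals.
4. Suspend withdrawals and surgery for at least two weeks, until bilirubin and ALT settle. Check behaviour and colour twice daily, since weight gives little warning.
5. Keep the suspect batch and ask how it was made. If an aliquot clears with alkali, that supports the diagnosis.

New cases should stop within a few days. If they continue, have the drug assayed and submit a fresh carcass for pathology. Afterwards, record the unplanned selection in your transplant study and add the pH step and a clarity check to a typed recipe.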